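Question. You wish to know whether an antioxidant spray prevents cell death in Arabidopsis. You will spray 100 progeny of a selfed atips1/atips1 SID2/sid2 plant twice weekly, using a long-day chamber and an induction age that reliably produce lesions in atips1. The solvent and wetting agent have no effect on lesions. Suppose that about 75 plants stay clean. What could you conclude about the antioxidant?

Model answer. Protection by the spray's other ingredients can be dismissed, since they do not affect lesions.

The difficulty is that the treatment is being judged against a predicted baseline, and that prediction depends on dominance. An allele recessive for one trait can be dominant for another, for instance when a small reduction leaves a signal beneath its triggering level.

Treating sid2 as recessive predicts 25 clean plants, so the antioxidant would receive credit for another 50. But 50 is also the expected number of heterozygotes, and their genotype could explain the entire apparent benefit.

In atips1, one defective SID2 copy is enough to prevent lesions, probably through a salicylic acid threshold. Three clean plants per lesioned one is therefore the expectation without any spray, and this result would provide no evidence of protection.

To test the antioxidant, genotype the family and randomly assign plants within each genotype to spray or solvent, matching light and age. Solvent-treated heterozygotes should stay clean, which would confirm dominance under your conditions. Judge protection only among plants with two functional SID2 copies, raising about 210 progeny to secure 20 for each treatment.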